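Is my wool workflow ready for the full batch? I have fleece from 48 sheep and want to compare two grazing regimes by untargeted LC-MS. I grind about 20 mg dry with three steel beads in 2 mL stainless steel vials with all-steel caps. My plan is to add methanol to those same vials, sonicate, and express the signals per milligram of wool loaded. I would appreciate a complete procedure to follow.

Your plan is sound. The time to avoid extracting in a grinding vessel is when it is plastic: steel beads scuff the wall, and organic solvent releases contaminants that can suppress analytes. That calls for moving the dry powder to a clean tube and reweighing it. Your beads strike only steel, so an extra transfer would just cost you wool. Proceed as follows.

1. Clean the vials and caps thoroughly, finishing with three methanol rinses. Give the beads three washes in water and three in isopropanol. Let all the parts dry.
2. Dry the washed wool under vacuum until its weight stops falling, since fibers that feel dry still hold water.
3. Snip it short and record the exact mass placed in each vial.
4. Grind without solvent, initially for about 30 seconds. On spare fleece, find the shortest time beyond which the number of blank-filtered features stops rising, and use it throughout.
5. Pipette 1 mL of methanol into the same vial, close it tightly, and sonicate for one hour in ice water.
6. Spin until clear, decanting into a centrifuge tube first if your rotor cannot take the vials. Collect an equal volume of supernatant from every sample.
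7. Dry this under vacuum at room temperature, take it up in 100 µL of 1:1 acetonitrile and water, and load it into a glass insert.
8. Try several injection volumes of pooled extract, and keep the one that reveals the most features with few saturated peaks.
9. Process wool-free vials identically, and reject features that fall short of three times their blank intensity. These blanks also help reveal carryover from reused vials.

Finally, divide each remaining intensity by the dry mass loaded and compare your grazing groups. That is the right denominator because all of the weighed wool met the solvent.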